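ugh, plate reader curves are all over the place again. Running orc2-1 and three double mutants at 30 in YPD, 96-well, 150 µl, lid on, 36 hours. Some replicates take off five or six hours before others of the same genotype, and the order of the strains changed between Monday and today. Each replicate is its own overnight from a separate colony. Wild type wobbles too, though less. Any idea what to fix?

My best bet is that your overnights differ in how many cells are alive and ready to grow, especially since wild type wobbles too. Here is what I'd fix, in order.

1. Standardise the inoculum. Grow overnights at 23°C, dilute to OD600 0.15, regrow for two doublings, then start every well at 0.05, measured in a cuvette. Stationary cultures have variable lags, and orc2-1 can lose viability if grown warm.
2. Guard against suppressors. 30°C is already stressful for orc2-1, so faster variants can take over. Streak fresh from the freezer at 23°C, pick typical colonies, and check that early risers still die at 37°C.
3. Reduce plate effects. Fill the outer wells with medium, scatter genotypes across the rest, shake consistently, and keep the lid slightly warmer if your reader allows it.

To tell these apart, first replot your existing data as blank-subtracted log OD. Parallel but shifted curves suggest the inoculum, while different slopes suggest suppressors or position. Then run three colonies per strain, each in three scattered wells. If wells from one culture disagree, look at the plate, and if only the colonies disagree, look at the cultures.

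Rank strains by exponential doubling time, which is less sensitive to inoculum than takeoff time. If the order still changes, try 26 to 28°C or compare them by spot assay.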